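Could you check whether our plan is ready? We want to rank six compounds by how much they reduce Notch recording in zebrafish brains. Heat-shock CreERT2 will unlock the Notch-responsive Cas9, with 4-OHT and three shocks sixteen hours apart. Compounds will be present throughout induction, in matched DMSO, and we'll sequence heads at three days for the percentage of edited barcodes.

I'd change one step, where occasional exposures are expected to prepare an entire tissue. Cells left unprepared can't respond, so any effect looks smaller. Something similar happens when cultures receive several plasmids. For unknown reasons many cells express only some, and counting them as complete understates output per cell.

Your unrecombined cells would stay unedited with or without compound. That leaves little signal to reduce, and moderate inhibitors could look inactive.

Expect only about a fifth of brain barcodes edited after one shock, and little more after three spaced ones, probably because each burst of CreERT2 is short. Use 37°C for 35 minutes at eight hours, then 10 µM 4-OHT overnight. At 24 hours, transfer single embryos to PCR tubes containing 100 µl of 4-OHT plus compound. Cycle 16 times between 25 minutes at 37°C and 45 at 28.5°C, renewing the solution after cycle four. Editing reaches about 80% in juvenile brains, with larger deletions and no evident added mortality, though your control heads will probably read lower because they include non-neural tissue. Support is thin, so pilot it, checking survival with each compound.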